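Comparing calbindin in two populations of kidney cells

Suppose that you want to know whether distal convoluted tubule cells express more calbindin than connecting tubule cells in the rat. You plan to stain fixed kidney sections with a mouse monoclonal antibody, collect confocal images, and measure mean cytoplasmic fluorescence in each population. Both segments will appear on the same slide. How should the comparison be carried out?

Dividing one mean by the other compares labeling. To call the result expression, you need to confirm it independently, because two stains can pick out the same cells and still rank them differently. In fixed retina from parvalbumin reporter mice, large ganglion cells can be dim with one parvalbumin stain and bright with another. Calbindin in kidney may behave well, but any conclusion resting on relative brightness calls for the following check.

Obtain a second, independent calbindin antibody and co-stain tissue that carries no fluorescent reporter. Choose well-separated fluorophores, and prepare another section with their assignments exchanged. Keep all images below saturation. Outline cells using an independent marker, so that calbindin brightness does not determine what gets measured, and read both stains within the same outlines.

For each stain in each section, calculate:

R = (distal convoluted signal − background) / (connecting tubule signal − background).

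The central question is whether the two stains give the same R. Matching ratios support an interpretation in terms of expression, although a bias common to both would go unseen. If the ratios differ, examine the exchanged section. A discrepancy that stays with the fluorophore points to detection. One that travels with the antibody points to the staining reagents. In that case, titrate both antibodies and use each alone, to exclude concentration effects and competition.

A persistent disagreement cannot be resolved by averaging or by trusting the brighter stain, since neither tells you which is accurate. It needs a different measurement, such as an endogenous tag or mass spectrometry of sorted cells.

State that one segment expresses more calbindin only when the difference has been confirmed. Otherwise, report calbindin labeling intensity, and give the primary antibody, dilution, secondary, fluorophore and imaging channel.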